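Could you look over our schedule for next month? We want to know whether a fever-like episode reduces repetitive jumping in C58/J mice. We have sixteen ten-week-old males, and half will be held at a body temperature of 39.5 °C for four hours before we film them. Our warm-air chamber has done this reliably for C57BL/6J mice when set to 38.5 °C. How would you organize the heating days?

Most people would keep the chamber at 38.5 °C, or take off a degree to be careful. Either choice risks overheating your animals. C58/J mice pass 40 °C at your usual setting and need only about 33.5 °C to hold 39.5 °C. Their bodies settle some 6 °C above that air temperature, whereas your C57BL/6J mice settle 1 °C above theirs. A baseline reading will give no warning, because C58/J is the cooler strain at rest.

Find the setting first, and agree these precautionary increments and stopping rules with your veterinarian.

1. Implant temperature transponders at least three days before heating, and choose two or three mice for a pilot.
2. Start the chamber at 33.5 °C. This low start matters more than anything else here.
3. Read each mouse every five minutes until it is stable, then at least every twenty minutes.
4. Add 0.5–1 °C only when body temperature has levelled off below target. Turn the chamber down when the hottest mouse nears 40 °C.
5. Take out and cool any animal that reaches 40.5 °C or shows distress.
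6. Adopt the setting once every mouse stays within 39.5 ± 0.5 °C for the session, and report it in your methods.

During sessions, keep humidity near 30% and inject 0.5 ml of saline at zero, two and four hours, in the unheated controls too. Sudden cooling can cause rebound hypothermia, so finish with twenty minutes each at 32 °C, 28 °C, 23 °C and room temperature. Film only when temperatures are back at baseline and the short bout of grooming after heating has ended.

The starting value comes from one laboratory's young adult males, so your pilot must confirm it in your chamber. It also refers to subcutaneous readings in awake mice, and deep core or brain temperatures may differ.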